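Cells start responding when we start handling them, well before we measure anything. That connects two things I've been reading.

Muscle precursor cells transfected in suspension often stay rounded and form few fibres, possibly because detachment and concentrated polymer stress them. Delivering the DNA to an undisturbed, attached layer works better, so the poor showing isn't intrinsic to the cells.

Tissue dissociated on ice for RNA sequencing still makes new heat shock transcripts. Choosing the milder procedure doesn't abolish the reaction, and anyone treating it as a clean baseline overestimates the tissue's native stress gene expression.

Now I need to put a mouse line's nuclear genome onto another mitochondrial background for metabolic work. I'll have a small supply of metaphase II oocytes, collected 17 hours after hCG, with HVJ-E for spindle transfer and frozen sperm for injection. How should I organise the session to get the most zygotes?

My cells also face manipulation to which they may react before doing their job. Spindle aspiration is my version of detachment, and HVJ-E, like ice, is mild without being inert. Together they can activate the oocyte, probably through calcium entry. If I transferred, rested and then injected, meiosis could resume without sperm, and I'd blame the line for the missing zygotes.

The particular remedy here is to inject the recipient while it's intact. I'll move it straight into 2.5 µM cytochalasin B for 5–10 minutes, exchange spindles, fuse immediately and wash thoroughly. Fertilization can then remain near injection-only rates. Since the benefit isn't found everywhere, I'll first compare both orders on age-matched stock oocytes, alongside injection-only controls.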